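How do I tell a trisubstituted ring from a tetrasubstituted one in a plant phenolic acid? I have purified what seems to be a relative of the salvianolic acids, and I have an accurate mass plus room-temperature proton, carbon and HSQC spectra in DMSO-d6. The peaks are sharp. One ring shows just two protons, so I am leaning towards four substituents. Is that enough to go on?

Best answer: Not yet, because your count is only a minimum. In these acids, an aromatic or oxymethine signal can broaden into the baseline while its neighbours stay sharp. Its carbon can vanish too, so a blank in the HSQC proves nothing.

Add a few microlitres of D2O to the same tube, reacquire and recount, including any broad peaks that appear. If signals are still missing, record HSQC and HMBC warm, starting near 328 K. Only then assign the ring. This is documented for few compounds, so overlay your two proton spectra to check yours.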